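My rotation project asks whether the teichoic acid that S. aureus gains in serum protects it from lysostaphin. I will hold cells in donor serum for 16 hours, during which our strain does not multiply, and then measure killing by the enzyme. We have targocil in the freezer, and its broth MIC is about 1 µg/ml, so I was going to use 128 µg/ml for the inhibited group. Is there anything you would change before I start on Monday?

I would change the inhibitor and verify the block. Even that excess of targocil, which acts on export, may let teichoic acid build up in serum. Set up one culture with 64 µg/ml tarocin A1 and another with 128 µg/ml tunicamycin, both targeting the initial enzyme, TarO. Check viability, then compare cell-matched extracts with broth and untreated serum samples by alcian blue native PAGE and enzymatic D-alanine assay. Trust the lysostaphin result only when both drugs bring (inhibitor − broth)/(serum − broth) close to zero. Strains may differ, so adjust doses if necessary.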